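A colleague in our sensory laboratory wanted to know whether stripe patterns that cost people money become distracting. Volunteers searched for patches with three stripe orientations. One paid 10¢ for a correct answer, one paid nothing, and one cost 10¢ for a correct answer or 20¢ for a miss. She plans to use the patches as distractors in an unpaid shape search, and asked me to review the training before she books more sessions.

Attention can be reinforced whenever finding a target pays better than missing it, even if both outcomes are losses. Finding her costly stripes saves 10¢, so any later capture could reflect reward.

I recommend scoring errors and timeouts as zero for every pattern. Correct responses to the costly stripes should lose 10¢ with probability 0.8 and otherwise win 10¢. Reverse those odds for the profitable stripes, and leave the neutral ones unpaid. Volunteers told only that they can win or lose money generally keep answering.

Accuracy will probably dip for the costly pattern, so always present whichever pattern has the fewest correct responses, breaking ties randomly. This equalizes opportunities to learn.

At test, confirm that gain stripes slow search relative to trained neutral stripes, then compare loss with both. Afterward, ask what determined the money, and test whether mentioning orientation interacts with distractor condition. Deliberate skipping predicts loss capture, especially in those who noticed.

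The evidence for this schedule comes from colors, so she should pilot it with stripes, watching accuracy and timeouts in each block.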